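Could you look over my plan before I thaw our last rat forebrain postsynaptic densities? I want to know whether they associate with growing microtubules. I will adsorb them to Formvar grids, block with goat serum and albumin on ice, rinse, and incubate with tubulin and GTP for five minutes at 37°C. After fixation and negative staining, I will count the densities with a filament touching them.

Add a second serum block at 37°C before the grids meet tubulin. After your cold rinse, float them on 10% goat serum for 15 minutes at that temperature, including protease inhibitor cocktail at 1:100 in both serum steps. Rinse briefly, transfer to cold tubulin, and warm as planned.

Film blocked solely in the cold can still grip microtubules during incubation, and any lying against a density would be scored as bound. Warming possibly opens unblocked sites, so a warm buffer wash is no substitute for blocking protein.

This advice rests on mainly qualitative experience in one system, so test it before thawing your sample. Run empty grids unblocked, cold-blocked, and blocked both cold and warm, counting microtubules per random field. Proceed when the first shows good polymerization and the third is almost clear. If the third is not, prolong the warm block and retest.

In the real run, judge contacts against similarly sized, identically blocked latex beads. Also image tubulin alone for density-like particles, and densities with GTP alone for damage.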